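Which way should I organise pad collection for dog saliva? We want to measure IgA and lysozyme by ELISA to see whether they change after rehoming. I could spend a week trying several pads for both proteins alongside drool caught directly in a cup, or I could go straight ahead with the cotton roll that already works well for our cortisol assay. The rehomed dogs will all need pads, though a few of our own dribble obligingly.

Take the week. Success with cortisol tells you nothing dependable about either protein, because an absorbent can lower one reading and spare another. This is known in Atlantic salmon skin mucus, where medical wipes lower complement C5 without detectable loss of specific IgM, gauze lowers IgM without clear loss of C5, and cotton lowers both. For dog saliva it is a risk to check, and those material preferences may not transfer.

Catch several drool samples, including weak and strong ones. Divide each into equal portions, one per candidate pad and one that touches no absorbent. Spin them all identically in filter tubes. Assay each protein against its standard curve, keeping portions of the same sample on one plate, and calculate:

Recovery (%) = 100 × pad concentration / no-absorbent concentration.

Using cotton on every dog would hide any loss, since you would have no untouched sample for comparison. Look for high, consistent recovery, and try the finalists at matching sites in the same mouths. Use one pad if it passes for both proteins. Otherwise, collect with two and keep the filtrates apart.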